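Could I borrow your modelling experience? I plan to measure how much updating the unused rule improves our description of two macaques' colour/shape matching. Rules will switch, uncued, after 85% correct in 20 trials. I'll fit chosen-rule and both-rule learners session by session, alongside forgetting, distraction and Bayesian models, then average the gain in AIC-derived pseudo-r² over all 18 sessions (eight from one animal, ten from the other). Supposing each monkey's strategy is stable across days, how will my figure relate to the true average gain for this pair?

If I imagine this figure proving wrong despite good fits, I would first suspect the averaging, since one monkey could supply the entire advantage. But your target is the average for this pair, which remains meaningful even if they differ. Your weights are 8/18 and 10/18, so the departure from equal weighting is only one eighteenth of the difference between their gains. Gains of 0.02 and 0.06, for example, would give 0.042 instead of 0.040. With stable strategies, the sessions are repeated measurements of those two values.

Next I would suspect that the extra flexibility of updating both rules simply fits noise. AIC approximately corrects for that, and any remaining error should be of the order of one log-likelihood unit per added parameter per session. Against a chance log-likelihood of a few hundred units, assuming several hundred trials, that is roughly a few thousandths of pseudo-r². It would matter only for a nearly absent gain.

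I therefore expect your figure to be close to the true average gain for these two monkeys, with ordinary sampling error and a slight tilt towards the ten-session animal. Giving each monkey's mean, and averaging the two, removes that tilt and shows whether both benefit.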